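An antibody blot is meant to show which proteins a sample contains. But one antibody against the fly enzyme Mmp1 skips a short variant, probably because the patch it grips is missing there. The variant is present, and its lane is blank.

A popular stain for bridges between developing mouse egg cells has a comparable limitation. It marks a protein that accumulates slowly, so many newly built bridges stay dark. Both tools recognise only part of the family they supposedly survey.

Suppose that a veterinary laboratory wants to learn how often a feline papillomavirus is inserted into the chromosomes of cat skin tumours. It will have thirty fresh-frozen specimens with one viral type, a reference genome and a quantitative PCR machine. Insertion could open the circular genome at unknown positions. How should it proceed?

Whenever a target varies, a single landmark risks leaving variants uncounted. Here the landmark would be loss of a short piece of the gene E2, the traditional human test. Viruses opened elsewhere would be the blank lanes and dark bridges, making insertion seem rarer than it is.

PCR registers only breaks or deletions that interrupt its product. Borrow the better cervical method: span genes E1 through L1 with about five products of 1–2 kb, and flag a tumour when any is depleted relative to a similarly long E6/E7 product. Performance in cats can't be assumed, so sequence a subset to check that E6/E7 is retained and that junctions match the calls.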